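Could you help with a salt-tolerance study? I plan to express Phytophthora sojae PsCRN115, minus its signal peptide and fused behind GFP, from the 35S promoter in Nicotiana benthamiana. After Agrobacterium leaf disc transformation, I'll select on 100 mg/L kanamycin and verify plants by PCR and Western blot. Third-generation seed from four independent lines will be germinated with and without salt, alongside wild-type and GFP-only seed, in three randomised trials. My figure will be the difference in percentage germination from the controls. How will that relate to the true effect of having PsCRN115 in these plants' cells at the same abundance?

Agrobacterium inserts T-DNA at essentially random sites, so each independent line has its own insertion and its own tissue-culture history. What your lines share is the construct. The 35S promoter is active in germinating seedlings, and removing the signal peptide keeps PsCRN115 inside the cell, where Crinkler effectors normally act. Their activity generally resides in the C-terminal region, which your N-terminal GFP leaves free.

Could transformation itself change germination and pass for an effect of the protein? In a single line it could, through a disrupted gene or a heritable change acquired during regeneration. To mislead you here, though, unrelated accidents would have to shift salt tolerance the same way in four lines, which is unlikely. Anything systematic, such as making GFP, carrying the kanamycin marker or descending from regenerated plants, also applies to the GFP-only control, and comparing that with wild type will reveal it. The salt-free plates will expose seed lots that simply germinate poorly, while randomisation spreads out plate and shelf effects.

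Your figure should therefore be a fair estimate of the true effect at that abundance, with no reason to expect substantial inflation or shrinkage. It will carry ordinary sampling error. As a rough guide, 300 seeds per group germinating near 50% give a standard error of four percentage points on a difference, before adding variation between lines and trials.

Use GFP-only seed as the main comparator, report the differences with and without salt, and show each line separately alongside the mean. If the lines agree under salt and germinate like the controls without it, you can reasonably attribute the difference to PsCRN115.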